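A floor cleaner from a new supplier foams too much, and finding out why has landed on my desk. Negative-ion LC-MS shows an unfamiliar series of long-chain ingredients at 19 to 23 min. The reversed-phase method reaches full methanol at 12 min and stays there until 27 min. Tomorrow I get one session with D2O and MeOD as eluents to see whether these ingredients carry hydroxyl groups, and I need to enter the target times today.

My first thought was to copy the times across, but these are probably anionic surfactants, and they elute well into the isocratic hold. In deuterated eluents, such compounds can crowd forward to the end of the gradient, as much as 10 min early. Narrow windows at 19 to 23 min might record only baseline.

I will therefore keep each target active from 10 to 27 min and inspect 12 to 15 min first, expecting sharper peaks. Keeping the late end covers anything that does not move.

Each [M−D]⁻ precursor lies (n−1) × 1.00628 above the normal ion, where n counts exchangeable hydrogens in the neutral molecule. A simple acid keeps its m/z, while an extra hydroxyl adds 1.00628. I will list both, isolate about 1 m/z and watch for carbon-13, just 0.0029 Da below one deuterium shift.

Matching fragments and consistent movement of the series will confirm the pairs. This behaviour has had little testing across columns, so a long-chain alkyl sulfate standard goes through both eluents first.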